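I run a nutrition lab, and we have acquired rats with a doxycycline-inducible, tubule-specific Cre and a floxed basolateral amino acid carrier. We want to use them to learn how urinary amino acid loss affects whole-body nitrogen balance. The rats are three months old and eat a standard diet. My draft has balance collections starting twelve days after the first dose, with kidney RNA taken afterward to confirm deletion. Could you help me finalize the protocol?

Move the collections to about week five. Rat tubular cells, like those of mice, turn over slowly, so the carrier may keep working for weeks after its RNA disappears. At day twelve your animals may have little urinary loss to study.

1. Induce knockouts and controls at the same age, using the dose validated for your line, and add a booster on days 28–30.
2. Harvest pilot kidneys at two, four and five weeks. This is essential because my timing comes from sparse mouse evidence on one transporter.
3. Blot cortex membranes apart from medulla membranes. Cortex reclaims most amino acids and may clear the protein last. Proceed when one minus the normalized knockout-to-control ratio reaches about 0.9 there, and confirm by staining proximal tubules.
4. Feed normal and high-protein diets of equal energy for a week beforehand, starting from 18% and 40% casein. Unused transport capacity may otherwise prevent measurable losses.
5. Habituate the rats, synchronize feeding, and measure all urinary amino acids alongside nitrogen balance.
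6. Confirm cortical protein depletion again at necropsy.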